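Dear student,

Chromosome spreads in Arabidopsis are used to tell whether broken DNA has been repaired. Scored at the first meiotic division, they can be too kind: chromosomes look intact, probably because their pieces are still tethered to sister chromatids, and only fragment when the sisters separate.

Drug tests on liver flukes have a related weakness. A motionless parasite gets counted as dead, yet it may keep intact membranes and active enzymes for days. A viability stain is needed before anyone can claim a kill.

In each, something easy to see is accepted for an outcome that takes more, and success is overcounted. Now consider your project.

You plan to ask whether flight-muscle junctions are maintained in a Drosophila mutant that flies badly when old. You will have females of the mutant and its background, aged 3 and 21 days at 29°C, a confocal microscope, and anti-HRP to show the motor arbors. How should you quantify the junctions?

An extensive arbor will be tempting evidence, like the unbroken chromosome or the still fluke. But HRP shows membrane whether or not synapses remain, so you could report maintenance where there is decay. Borrow the fluke remedy of an independent stain, since later tracing may be no more revealing.

Expect something that neither comparison predicts: these arbors often grow as they fail, though background and perturbation can change the direction. Synapsin and dPak retention is a far steadier guide.

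Add both antibodies, incubating for 48 hours at 4°C. Outline boutons with only the HRP channel visible, then score what percentage carries each marker against a threshold set on young controls. Ask whether those percentages fall further with age in the mutant than in its background.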